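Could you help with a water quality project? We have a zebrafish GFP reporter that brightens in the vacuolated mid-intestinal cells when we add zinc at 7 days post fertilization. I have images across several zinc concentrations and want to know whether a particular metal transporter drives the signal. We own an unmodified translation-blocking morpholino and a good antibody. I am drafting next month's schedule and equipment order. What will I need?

You mainly need enough oligo to put in the water, at 20 nmol for each millilitre. Those vacuolated cells continually engulf gut fluid, and despite the expected trapping in endosomes, enough unmodified morpholino gets through to lower expression partially. You can skip gavage equipment and conjugates. Injecting eggs would leave little activity by your assay day.

On day 6, move larvae into 20 µM morpholino and their siblings into a matched control. Add zinc 24 hours later, maintaining the oligo concentration until imaging. Include zinc-free wells for both groups. If the transporter turns over slowly, extend exposure to about 48 hours. Avoid fluorescein tags in these wells, as they would obscure GFP.

Outline only the vacuolated segment, because you cannot assume delivery elsewhere. Calculate corrected fluorescence as integrated density − (area × mean background), and compare zinc induction between groups.

Evidence for this approach is slim, so use your antibody to confirm that the transporter falls in those cells. Back up any effect with a dose series and another oligo. If you need complete loss, use a mutant.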